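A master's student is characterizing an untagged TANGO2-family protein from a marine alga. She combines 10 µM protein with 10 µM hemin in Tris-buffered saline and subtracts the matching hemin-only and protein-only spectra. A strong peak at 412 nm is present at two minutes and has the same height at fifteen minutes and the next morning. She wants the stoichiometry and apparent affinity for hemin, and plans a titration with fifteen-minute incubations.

**Question 1. When would such a brief incubation be misleading, and does that apply here?**

It misleads when the complex is still forming. Some TANGO2-family proteins may need over four hours to show a peak with ferric hemin, so an absent or rising signal calls for six hours in the dark with and without 5 mM dithiothreitol. Her peak is complete within minutes and stays constant, so fifteen minutes in her present buffer is appropriate.

**Question 2. How should she carry out the titration?**

She should proceed as planned, adding 0–30 µM hemin to separate tubes of 10 µM protein. After fifteen minutes she reads 412 nm and subtracts the matching controls to obtain ΔA. Saturation around 10 µM would suggest one heme per protein.

**Question 3. How does she obtain the affinity?**

She fits ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with P as total protein, H as total hemin and S = P + H + Kd. This form allows for the hemin used up by binding, and she reports its Kd as apparent.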